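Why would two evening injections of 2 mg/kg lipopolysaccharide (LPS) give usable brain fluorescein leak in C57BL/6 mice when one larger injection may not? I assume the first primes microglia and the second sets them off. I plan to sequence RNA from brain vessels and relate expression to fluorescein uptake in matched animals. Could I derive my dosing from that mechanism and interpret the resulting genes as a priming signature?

Uptake data require a mouse that both leaks and survives. One evening injection may fail the first requirement at 3 mg/kg and the second at 5 mg/kg. Two evening doses of 2 mg/kg produce leak, seemingly with little mortality.

Now consider what each mouse has experienced when sampled 24 hours after its last injection. Relative to 3 mg/kg once, the repeated schedule changes the number of exposures, the total dose (4 mg/kg) and the time since onset (48 hours). Any of these could explain its advantage. Evening leak does depend on microglia or other PLX3397-sensitive cells, but that does not establish priming. Call your genes leak-associated.

It follows that dosing must be chosen by measurement, especially as labs obtain differing results. Before sequencing, pilot 2 mg/kg on consecutive evenings against 4 mg/kg once, injecting intraperitoneally an hour after lights-off, with matched vehicle groups and approved humane endpoints. Assess survival and tissue-to-serum fluorescein a day after dosing ends.

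If neither gives clear, survivable leak, review lighting, LPS potency and the assay. If one injection does, sequence that model. If only two do, sequence the two-evening model.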